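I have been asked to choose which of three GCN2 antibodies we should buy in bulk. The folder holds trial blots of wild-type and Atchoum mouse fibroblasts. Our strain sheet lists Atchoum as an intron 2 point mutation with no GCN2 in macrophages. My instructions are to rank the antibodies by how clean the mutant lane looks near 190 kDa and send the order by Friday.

That ranking assumes the mutant cells contain nothing to detect. But Atchoum only weakens a splice donor, and its fibroblasts make GCN2, irradiated or not, despite the macrophage report. I could end up rejecting our most sensitive antibody for finding real protein. Before ordering, I will try each antibody on wild-type, Atchoum and validated deletion fibroblasts run side by side, expecting some Atchoum signal. A band shared by the first two and missing from the deletion counts in the antibody's favor. One that also appears in the deletion suggests cross-reactivity.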